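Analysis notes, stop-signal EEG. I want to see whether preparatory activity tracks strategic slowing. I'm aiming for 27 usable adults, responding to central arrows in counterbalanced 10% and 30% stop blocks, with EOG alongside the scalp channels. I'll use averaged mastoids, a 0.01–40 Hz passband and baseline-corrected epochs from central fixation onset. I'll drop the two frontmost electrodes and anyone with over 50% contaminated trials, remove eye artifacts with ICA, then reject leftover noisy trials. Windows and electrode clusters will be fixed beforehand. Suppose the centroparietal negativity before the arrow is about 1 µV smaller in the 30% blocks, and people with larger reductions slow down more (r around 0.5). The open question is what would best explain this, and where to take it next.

The step most able to alter your signal is ICA, since a discarded eye component can carry some brain activity with it. However, only roughly a tenth or less of a vertical eye potential reaches centroparietal sites. Residual artifact would need a sustained condition difference of around 10 µV or more at the eyes to produce your effect, which your EOG would show. Removing brain signal with one decomposition fitted across both conditions would more likely shrink a real difference than invent one that tracks slowing. Dropping the two frontmost channels costs some ocular information, but EOG largely covers that. Comparing the corrected result with uncorrected, blink-free trials is a sufficient check.

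The other processing steps look benign. The 0.01 Hz high-pass preserves slow preparatory potentials. It also admits electrode and sweat drift, but that is not generally locked to fixation, and counterbalancing spreads it across conditions. Averaged mastoids suit a centroparietal signal. Baseline subtraction deserves a look because more trials follow a stop in the 30% blocks, so lingering activity could enter the baseline. It would have to leave several microvolts on that extra fifth of trials to explain the whole difference. That seems unlikely with an ordinary intertrial interval, and you can check by keeping only trials that follow go trials.

I would read the result as a reduced contingent negative variation: when stopping is more likely, people prepare less strongly to respond, and those who adjust most slow most. Because it precedes the arrow, it fits proactive control, although it does not distinguish reduced readiness from active inhibition. With 27 people, the correlation's size is loose, roughly 0.15 to 0.75. Next, test whether single-trial amplitude predicts reaction time within blocks, cue stop probability trial by trial, and model whether the change tracks response threshold or motor time.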